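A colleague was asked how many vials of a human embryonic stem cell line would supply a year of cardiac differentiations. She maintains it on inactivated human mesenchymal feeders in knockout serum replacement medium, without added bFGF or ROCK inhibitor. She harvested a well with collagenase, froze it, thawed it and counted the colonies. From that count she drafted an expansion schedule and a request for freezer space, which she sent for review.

Repeat the test freeze with Accutase single cells before sizing the bank. Her estimate assumes that clumps are the best way to preserve pluripotent cells, but that rule depends on the culture system. On these feeders without bFGF, single cells can give more colonies per vial even when few of them survive. She may be budgeting for cultures she will not need.

She should harvest matched wells with each enzyme, strain the Accutase suspension, and freeze one well per vial by her usual DMSO procedure. Each vial should be thawed into triplicate wells of fresh mesenchymal feeders. She must keep bFGF out, since it lowers single-cell recovery here.

Around day 12, she should count undifferentiated, alkaline phosphatase-positive colonies. Yield per vial is the mean count divided by the fraction of a vial seeded per well. Colonies needed per restart divided by that yield, rounded up, gives vials per restart.

The evidence is too thin to supply a dependable multiplier, so her own yields must set the budget. Recovered cells also need karyotype and pluripotency checks.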